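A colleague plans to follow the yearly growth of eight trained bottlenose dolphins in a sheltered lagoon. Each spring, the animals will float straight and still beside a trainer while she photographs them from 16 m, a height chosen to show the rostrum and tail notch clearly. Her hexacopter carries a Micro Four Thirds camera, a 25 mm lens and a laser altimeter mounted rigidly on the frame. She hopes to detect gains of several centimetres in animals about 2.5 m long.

The most valuable change is to fly higher. With this equipment and pose, total lengths scatter by roughly 2–3% from 16 m, compared with roughly 1% from 40–50 m. On a 2.5 m dolphin, that means about 5–8 cm against 2.5 cm. Growth is the difference between two such measurements, so the planned height could easily hide a year's gain.

How much she benefits will depend on her set-up and on who marks the images, and ranges from a modest improvement to a several-fold one. She will give up little or nothing in average accuracy. Some set-ups actually underestimate length by a few percent at 16 m and lose that bias on climbing.

She should also calibrate the lens and, with her rigidly mounted laser, correct the readings for tilt. Taking several separate hovers per dolphin will let her average the lengths and report their spread.

The trained pose and spring schedule can stay. She should replace 16 m with about 45 m, starting with the baseline session.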